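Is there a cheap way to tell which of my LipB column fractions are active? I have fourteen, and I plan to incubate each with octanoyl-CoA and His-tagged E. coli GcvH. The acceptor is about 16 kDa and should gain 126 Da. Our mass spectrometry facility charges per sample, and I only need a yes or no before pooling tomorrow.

Stop each reaction in SDS loading buffer, to 1× final, and run it on 12% SDS-PAGE. Active fractions will produce a band below apo-GcvH, and that lower band is your octanoylated product.

The tiny mass gain makes this gel sound hopeless, but GcvH is small and acidic, and such proteins do not migrate as their masses predict. Load a no-enzyme reaction alongside to mark the starting position. Before calling any fraction inactive, check that apo protein mixed with a completed reaction resolves into two bands.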